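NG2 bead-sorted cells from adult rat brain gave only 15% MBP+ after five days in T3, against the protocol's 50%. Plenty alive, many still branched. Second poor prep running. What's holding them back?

My best bet is that they're just slow. Adult OPCs differentiate later than the neonatal cells most protocols use, and healthy, branched cells fit that. In order of likelihood:

1. They need longer. Allow 10 to 14 days with fresh T3 at about 30 to 40 ng/mL, changing half the medium every two days. Cells from aged rats may never reach 50%.

2. The medium is holding them back. Residual PDGF and FGF2 maintain progenitors, while serum favors astrocytes. Rinse twice at the switch and go serum-free.

3. The sort is mixed. NG2 beads also capture pericytes, and microglia can carry over. Remove myelin thoroughly, deplete CD11b+ cells and use a second column.

To tell these apart, stain spare coverslips for Sox10, O4, MBP, Ki67 and GFAP. Mostly Sox10+/O4+ cells with little Ki67 suggest a delay, persistent Ki67 suggests mitogens, abundant GFAP means astrocytes, and many cells lacking both Sox10 and GFAP point to the sort. Stain O4 before permeabilizing, since detergent strips it.

Next prep, fix at days 0, 5, 10 and 14, and score MBP as a fraction of Sox10+ cells. If it stays flat, run neonatal OPCs in the same medium. If those stall too, replace the T3 and supplement.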